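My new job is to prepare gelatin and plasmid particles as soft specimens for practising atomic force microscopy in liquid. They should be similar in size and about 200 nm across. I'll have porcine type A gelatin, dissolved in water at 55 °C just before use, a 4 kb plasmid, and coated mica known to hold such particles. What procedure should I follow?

Getting specimens to stick is normally the headache, but the mica is already known to hold them.

"Just before use" gives me pause, because it means a building block could still be hot when construction begins. A clear solution tells me that a polymer has dissolved, but says nothing about whether its chains are in a state to pack well.

With gelatin and plasmid, combining at 55 °C can push diameters beyond twice those from cooler mixing and scatter them widely. Melted helices might explain it, though that isn't established. Trainees would find big, assorted lumps and could blame a blunt tip.

I'll dissolve the gelatin hot and then deliberately bring it down to 37 °C. Room temperature also beats hot mixing, so a slight undershoot needn't worry me. I'll begin at 3 mg/mL gelatin and 100 µg/mL plasmid, adjusting the ratio if light scattering shows that I've missed the size. For each batch, both tubes will equilibrate at 37 °C before I add the DNA to an equal volume of gelatin and vortex at maximum for sixty seconds.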